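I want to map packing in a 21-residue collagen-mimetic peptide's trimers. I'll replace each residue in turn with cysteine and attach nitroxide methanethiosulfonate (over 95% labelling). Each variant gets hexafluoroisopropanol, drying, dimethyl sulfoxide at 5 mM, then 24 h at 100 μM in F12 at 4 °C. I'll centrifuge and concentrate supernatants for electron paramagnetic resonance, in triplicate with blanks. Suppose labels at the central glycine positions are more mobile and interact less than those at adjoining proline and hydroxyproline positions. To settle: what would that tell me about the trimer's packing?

The spectrum reports on the nitroxide in whatever species reaches the tube, so the label has to be followed there. Labelling above 95% means that nearly every chain carries the substitution. At proline and hydroxyproline positions, the side chain points towards solvent and usually costs only some stability. Every third residue, however, must be glycine, because it faces the helix axis, where there is no room for a side chain. Even alanine at a central glycine can lower the melting temperature by tens of degrees. A much bulkier labelled cysteine, present in all three chains, leaves only about three triplets on either side, too few to hold a stable helix.

Hexafluoroisopropanol and dimethyl sulfoxide should largely separate the chains, so trimers must form afresh in F12. Folding at 100 μM is slow and may be incomplete after 24 hours for any variant, but the central glycine variants will probably remain monomeric however long they wait. Centrifugation leaves these soluble monomers in the supernatant. Concentration then either retains them or, with too coarse a filter, loses them. Neither blanks nor triplicates reveal which species was measured.

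The label can also leave the peptide, since F12 normally contains cysteine, which can exchange with the disulfide linkage. Released nitroxide would give sharp, non-interacting lines. This could contaminate any spectrum, but is a poorer explanation for a pattern confined to glycine sites.

The result would therefore most likely mean that replacing glycine prevented trimer formation, with mobile, isolated labels on single chains being compared against labels held close together on folded trimers. It would not show a loose or exposed core. Each variant should be checked by circular dichroism for the band near 225 nm and a cooperative melt, ideally with a size measurement. Mapping should use thiol-free buffer and only those proline and hydroxyproline variants shown to fold.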